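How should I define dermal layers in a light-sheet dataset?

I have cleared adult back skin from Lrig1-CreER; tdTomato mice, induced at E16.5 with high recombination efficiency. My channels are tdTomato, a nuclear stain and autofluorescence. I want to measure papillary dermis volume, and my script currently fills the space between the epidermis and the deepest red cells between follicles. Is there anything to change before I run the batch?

Best answer: Change the lower boundary, because your script will include reticular dermis. Sparse Lrig1-CreER induction marks mainly arrector pili and dermal papilla, but efficient induction extends beyond the upper dermis. Expect many dermal sheath cells, reticular fibroblasts and the odd Sca1+ cell among the adipocytes. You could overshoot by a whole layer.

Draw the boundary from nuclear density and tissue structure with tdTomato switched off, then measure label within each layer. Keep samples with deep signal. Its extent is not well quantified, so check yours in conventional sections.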